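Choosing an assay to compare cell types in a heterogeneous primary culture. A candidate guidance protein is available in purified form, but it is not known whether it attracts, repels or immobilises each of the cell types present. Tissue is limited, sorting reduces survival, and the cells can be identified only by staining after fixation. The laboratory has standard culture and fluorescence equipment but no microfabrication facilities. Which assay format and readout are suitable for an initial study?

Use a stripe assay on the unsorted culture, then fix and immunostain to identify the cells. Silicone matrices can be bought or borrowed.

- Coat fluorescently marked stripes at both 10 and 50 µg/mL, overlay with laminin, and include control protein stripes matched to each dose. Trapping one cell type can take more protein than repelling another, so the low dose alone could miss it, though thresholds vary by protein.
- Plate sparsely and fix at about 2 and 24 hours to separate adhesion from redistribution.
- Score each type's fraction on stripes against stripe area, across three preparations.

Depletion suggests repulsion, but enrichment could mean attraction or trapping. To distinguish them, film a gridded dish in phase contrast, or photograph it repeatedly, then stain and match cells to their tracks. Immobilised cells stall on the stripes.

Without a matrix, adsorbed protein spots provide usable borders. Transwells suit a soluble cue better but consume more cells.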